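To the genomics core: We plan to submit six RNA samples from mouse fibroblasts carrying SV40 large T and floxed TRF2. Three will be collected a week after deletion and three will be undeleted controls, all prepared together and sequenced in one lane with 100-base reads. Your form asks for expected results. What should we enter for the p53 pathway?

Reply: Batch effects are the usual concern, but your samples share a preparation and a lane.

What matters more is that one component is nominally off while its trigger is strongly on. Suppression is seldom complete, and what remains may be enough to act. Hearing researchers face this when software set to cancel a speaker's vowel variation leaves much of it in the headphones, probably through imperfect tracking and filtering. They have to measure what was delivered.

For you, large T is the nominal cancellation and uncapped telomeres are the trigger. Entering "unchanged" would understate the response, and might make a leading hit look like a sample mix-up.

Please enter "induced". Large T does not make these cells p53-null, and lasting telomere damage raises p53 targets and stops proliferation, probably by activating enough of the retained protein. The evidence supports a direction, but no particular fold change. Request Hallmark p53 enrichment on the ranked genes, and look for agreement among Cdkn1a, Mdm2 and Gdf15 before explaining any finding by p53 inactivation.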